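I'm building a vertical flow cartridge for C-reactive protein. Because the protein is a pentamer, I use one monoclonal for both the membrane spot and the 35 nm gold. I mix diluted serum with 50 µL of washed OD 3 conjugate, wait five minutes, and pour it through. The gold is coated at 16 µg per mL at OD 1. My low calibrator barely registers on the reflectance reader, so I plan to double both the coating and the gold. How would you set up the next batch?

Test lower amounts alongside higher ones before doubling anything. Your detector has five minutes to occupy the very epitopes that the spot must catch in moments. More antibody per particle or more gold could therefore send labeled protein straight through. Neither five subunits nor a washed conjugate rules that out.

The direction is hard to predict. Some same-antibody tests do best near OD 0.5, while others improve until background stops them around OD 4–6. Evidence for masking is thin, comes from lateral strips and is not consistent across labs, so let your cartridges decide.

1. Add increasing antibody to OD 1 gold and challenge with salt. The smallest amount that holds A540/A620 near its unaggregated value, about 3, is your minimum stabilizing loading.
2. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that amount. Add levels if necessary to bracket your current 16 µg per mL. Inspect the spectra, since lightly coated gold may aggregate.
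3. Test every loading at OD 0.5, 1, 2, 4, 6 and 8, always with 50 µL and the same wait. This crossing matters most. Nominal antibody per cartridge is loading × OD × volume in mL, so you now use 16 × 3 × 0.05 = 2.4 µg.
4. Run blanks and positives at least in duplicate, including a weak positive in serum. Map spot intensity and background against both factors.
5. Take the strongest stable combination with clean blanks. If it sits on an edge of the grid, extend the range.
6. If you still need signal, try more capture antibody or another buffer.

A spot that fades as detector rises at fixed antigen suggests masking. One that darkens when you dilute the serum suggests a classical hook or matrix interference. Finish by comparing the old and new detection limits on replicated serial dilutions.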